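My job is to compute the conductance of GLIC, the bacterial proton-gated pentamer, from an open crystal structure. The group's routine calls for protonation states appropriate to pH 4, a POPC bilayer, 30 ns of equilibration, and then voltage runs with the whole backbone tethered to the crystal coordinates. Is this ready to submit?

I notice that one experimental conformation would dictate the width of every opening. Anything packed too tightly would stay that way, and a restricted inlet throttles whatever lies downstream.

Here the inlets run through the extracellular domain. Cryo-EM models of related channels can have open pores but pinched side entrances, giving false rectification and severalfold too little inward current. I don't know that this crystal shares the defect, but I could end up reporting it as GLIC's own behaviour.

I'll check by relaxing first and tethering afterwards. Since settling can take 500–600 ns, 30 ns won't tell me. I'll queue four 1 µs runs without restraints or field, following entrance radii and pore hydration. From the plateau I'll take two frames that are still open, restrain each backbone to its frame at 5 kcal/mol/Å², and compare their inward and outward slopes with the crystal's.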